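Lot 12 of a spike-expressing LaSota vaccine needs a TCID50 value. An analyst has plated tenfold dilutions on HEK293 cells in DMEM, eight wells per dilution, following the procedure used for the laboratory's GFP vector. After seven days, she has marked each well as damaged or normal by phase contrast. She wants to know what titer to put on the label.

Log titer rises with the sum of positive fractions. Each infected well that looks normal subtracts 1/8, so k misses multiply the titer by 10^(−k/8). Eight misses mean a tenfold underestimate.

Accuracy therefore requires visible infection. This vaccine may cause only isolated rounding on HEK293, however well GFP performed, and DF-1 may show nothing. She should repeat the assay on adherent Vero in serum-free VP-SFM with 1 µg/mL TPCK-trypsin, scoring aggregates and monolayer disruption against mocks on days 4 and 7. Evidence is limited, so she should compare both conditions in triplicate.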